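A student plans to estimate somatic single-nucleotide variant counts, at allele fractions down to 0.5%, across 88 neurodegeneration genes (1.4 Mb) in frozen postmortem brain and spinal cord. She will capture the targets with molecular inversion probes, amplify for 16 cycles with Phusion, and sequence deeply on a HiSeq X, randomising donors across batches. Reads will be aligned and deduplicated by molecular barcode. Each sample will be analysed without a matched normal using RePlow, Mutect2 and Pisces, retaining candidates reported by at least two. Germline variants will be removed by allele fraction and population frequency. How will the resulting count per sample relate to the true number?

The count will probably exceed the true number substantially, and false positives may make up most calls near 0.5%.

Real variants at this level are scarce. A heterozygous mutation must be present in about 1% of sampled cells, which in nervous tissue usually means that it arose early in development. A rough expectation across 1.4 Mb is zero to a few per sample. By comparison, artefacts passing at just one position in 100,000 would contribute 14 calls.

Requiring two callers sounds protective, but it works best when their mistakes are independent, and all three examine the same reads. A damaged template base or polymerase error can produce high-quality, well-aligned variant reads that satisfy them all. Barcodes prevent duplicate counting and can suppress later errors if consensus reads are built. However, each probe copies only one strand, so damage or a gap-filling error is inherited by the whole barcode family, despite Phusion's accuracy during PCR. At a depth of 1,000 unique molecules, just five altered molecules at an error-prone site reach the threshold.

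Germline filters will not remove these artefacts, and randomising batches only spreads them among donors. Some real variants will be missed, but probably too few to offset the excess.

She should filter sites that are noisy across unrelated donors and confirm candidates in an independent library or by deep amplicon sequencing of a fresh DNA aliquot before treating them as mutations.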